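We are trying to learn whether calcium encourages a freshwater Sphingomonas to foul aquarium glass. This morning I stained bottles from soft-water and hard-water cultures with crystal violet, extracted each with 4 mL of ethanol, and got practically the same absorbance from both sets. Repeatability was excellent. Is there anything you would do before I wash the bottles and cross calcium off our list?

Extract those same bottles again with 10% (v/v) acetic acid. Drain them all, including any that look clean, add 4 mL each, and keep the stained area wetted for an hour. Read at 570 nm against the acid, then compare soft and hard water for both extracts and report both.

Ethanol can leave stain behind, and a treatment that alters the film may alter how much. Highly repeatable readings could therefore match even though one set bound more dye. Whether calcium does this is uncertain, and the second extract lets you check.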